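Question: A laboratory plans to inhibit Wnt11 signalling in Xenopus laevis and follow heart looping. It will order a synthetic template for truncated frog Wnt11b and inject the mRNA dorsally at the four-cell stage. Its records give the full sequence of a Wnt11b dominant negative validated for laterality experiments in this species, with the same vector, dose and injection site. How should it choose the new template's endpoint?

Model answer: Reusing a truncation point calls for care when the protein or the test system changes, since corresponding fragments can differ in potency. For example, a cut 12 residues before the traditional site improves human WNT11 as an inhibitor but impairs frog Wnt11b. Moving between those orthologs therefore requires comparing several endpoints.

Here, however, the recorded construct has already been validated with the same protein, host and delivery. Synthesising it again reproduces a working reagent, so a screen is unnecessary.

The laboratory should copy the recorded sequence, keeping the stop codon exactly where it is, inject the established dose, and score looping against the usual sibling controls.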